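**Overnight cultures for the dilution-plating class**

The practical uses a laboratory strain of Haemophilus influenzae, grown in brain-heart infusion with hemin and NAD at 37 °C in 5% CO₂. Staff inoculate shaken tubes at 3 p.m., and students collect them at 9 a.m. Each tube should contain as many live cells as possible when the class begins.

Broth is usually left near pH 7.4, but growth acidifies it, which probably costs live cells by morning.

1. Bring cooled, autoclaved broth to pH 9.0 with NaOH and filter-sterilize it. The cells tolerate this, and you can expect roughly fourfold more survivors.
2. Add the supplements just before inoculating, since alkali degrades NAD.
3. Inoculate tubes at pH 7.5, 8.5 and 9.0 equally on three nights, because evidence across strains is thin.
4. Plate at 18 hours and keep the pH giving the most colonies, since turbidity includes dead cells.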